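Dear student,

Can a placebo be too good? In infected mice, the solvent mixture of DMSO and polyethylene glycol can itself reduce bacteria and inflammation. A drug compared with it then seems feeble. Whenever a control moves the readout in the hoped-for direction, the treatment loses credit. Now consider your project.

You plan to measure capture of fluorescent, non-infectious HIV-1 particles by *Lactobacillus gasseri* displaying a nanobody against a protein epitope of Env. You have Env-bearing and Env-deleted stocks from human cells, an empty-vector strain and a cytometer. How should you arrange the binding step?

Your negative particle, like that solvent, has ingredients that may act unaided. If it sticks, you will underestimate capture and might abandon a good strain.

On *L. rhamnosus*, Env-deleted particles show more nonspecific binding than Env-bearing ones, probably through producer-cell glycoproteins meeting bacterial lectins. Adding 50 mM methyl-α-D-mannopyranoside suppresses this while preserving capture. For your species, that is only grounds for suspicion.

Instead of replacing the control, as a pharmacologist might, try silencing it. Match stocks by p24 and run both on both strains in PBS with 2% BSA, with and without the sugar. Env-deleted binding should drop while capture holds. If it persists, titrate the sugar or try another. Then measure capture as display minus empty-vector signal with Env-bearing particles.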